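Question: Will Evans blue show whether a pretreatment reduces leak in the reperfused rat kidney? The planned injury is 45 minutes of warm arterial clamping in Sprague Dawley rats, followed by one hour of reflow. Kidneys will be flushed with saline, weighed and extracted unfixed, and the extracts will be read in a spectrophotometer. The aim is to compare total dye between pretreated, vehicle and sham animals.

These readings arise because Evans blue binds plasma albumin and travels with it into injured tissue. Flushing clears dye from open vessels, and the solvent recovers what remains, so absorbance reflects the dye retained by the kidney.

The dye does mislead when blue tubules are counted by brightfield in thin fixed sections, where leaked dye goes unseen even in a dark blue kidney. Here it is extracted from unfixed tissue and read in a cuvette. No thin section or histological processing is involved, so the ordinary assay is suitable.

1. Inject Evans blue intravenously at 50 mg/kg in 1 mL of saline, about five minutes before releasing the clamp. Give shams the same dose and circulation time.
2. After the hour of reflow, perfuse with saline under terminal anesthesia until the outflow is clear. Flush all animals alike, since trapped blood also contributes dye.
3. Remove, blot and weigh each kidney.
4. Homogenize it in a recorded volume of formamide, and incubate it in a capped tube at 60 °C for 24 hours. Handle the solvent in a fume hood.
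5. Centrifuge and collect the clear supernatant.
6. Read absorbance at 620 nm against a solvent blank, alongside Evans blue standards in the same solvent. Use an extract of dye-free kidney to estimate tissue background, and dilute any sample that exceeds the standards.
7. Subtract the background and read concentration from the standard curve. Total dye in µg equals concentration in µg/mL × extract volume in mL × dilution factor.
8. Report dye per kidney as well as per gram, because swelling raises wet weight.

Go ahead with the extraction as planned, and compare pretreated with vehicle kidneys, using the shams as the baseline.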